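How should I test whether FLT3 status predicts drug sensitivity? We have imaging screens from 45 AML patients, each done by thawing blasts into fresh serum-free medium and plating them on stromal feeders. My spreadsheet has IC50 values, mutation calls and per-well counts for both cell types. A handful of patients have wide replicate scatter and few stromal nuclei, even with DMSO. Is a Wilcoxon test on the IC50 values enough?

Testing now could mistake culture failure for a genotype effect, or hide a real one. Blasts plated in fresh medium can dislodge feeders into uncountable clumps, making IC50 values unreliable. Check every patient's DMSO images, set strongly detached screens aside and redo them before testing. For the reruns, suspend blasts in freshly centrifuged serum-free medium that has spent three days on separate stromal cultures, adding one volume to the two already in each well. This appears to reduce detachment without shifting responses, though data are few. Before pooling, confirm that samples with intact layers agree in both media.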